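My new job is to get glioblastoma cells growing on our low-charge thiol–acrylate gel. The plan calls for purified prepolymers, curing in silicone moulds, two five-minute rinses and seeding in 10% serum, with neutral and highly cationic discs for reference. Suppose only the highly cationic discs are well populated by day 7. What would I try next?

The last real purification comes before the last reaction, so whatever that reaction fails to tie down mostly stays in the sample. A contaminant shared by a whole series can spoil every member except the one able to compensate, which then seems to have the only workable composition.

For these gels, free polymer or solvent probably acts as such a contaminant, and high charge appears to compensate, at least in one cell line. Titrating the charge upward could therefore give me a false minimum requirement. Better cleaning can raise counts on weakly charged gels severalfold.

So I'd keep all three recipes and dialyze the cured discs for several days, with fresh water daily, followed by an hour in 70% ethanol. I'd wash and equilibrate them, then seed beside rinse-only and ethanol-only discs, looking for the lower-charge gels to close the gap. I'd measure spread area and circularity too, because recovered numbers needn't mean that the cells have spread.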